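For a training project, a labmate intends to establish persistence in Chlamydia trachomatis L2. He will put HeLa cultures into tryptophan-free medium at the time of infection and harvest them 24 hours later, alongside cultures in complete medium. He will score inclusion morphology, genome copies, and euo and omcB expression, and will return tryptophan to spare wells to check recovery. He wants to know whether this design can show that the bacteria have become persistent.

Start the withdrawal at infection and maintain it for the full 24 hours, just as he proposes. On that schedule, tryptophan-free medium produces persistence by itself.

The same medium does fall short for a different question, which is whether starvation depletes the 3′ end of ytgCR relative to its 5′ end. Indolmycin and interferon-gamma cause that change, while simple withdrawal does not, so signs of starvation cannot validate a negative polarity result. But every measurement in this plan concerns persistence, and none compares the two ends of a transcript. He has no need to add indolmycin.

The work can follow the usual course.

1. Infect replicate wells from one inoculum, including coverslips for imaging and spare wells for recovery.
2. Rinse well and add complete or tryptophan-free medium immediately. Any serum should be dialyzed so that it does not supply free tryptophan.
3. At 24 hours, fix and stain the coverslips. Look for small inclusions containing enlarged, aberrant bacteria.
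4. Extract DNA from matched wells and count genomes by qPCR. Starved cultures should have fewer than the controls.
5. Measure euo and omcB in DNase-treated RNA, normalizing to genome copies. In persistence, the early gene euo stays high and the late gene omcB stays low relative to the controls.
6. Restore complete medium to the spare wells and check that growth and production of infectious progeny resume. This distinguishes a reversible arrest from bacterial death.

The design suits its purpose and should be run as written. If morphology, genome counts and expression shift as described, and the bacteria recover on refeeding, he should conclude that they were persistent.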